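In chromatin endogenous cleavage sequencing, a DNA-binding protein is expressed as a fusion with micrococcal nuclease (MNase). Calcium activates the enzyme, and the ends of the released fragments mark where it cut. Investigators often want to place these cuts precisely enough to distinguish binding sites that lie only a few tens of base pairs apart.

Cut positions depend on where the tagged terminus sits and how freely it moves. Shortening the linker is therefore an unreliable way to sharpen them. With a long flexible tail it changes little, and with a terminus held away from DNA it may stop cleavage altogether. Keep the established linker of about 33 residues, including its triple FLAG epitope. If you need another pattern, consider tagging the opposite end. Few proteins have been examined, so try a short linker only beside the long one, and confirm calcium-dependent cutting before making further strains.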